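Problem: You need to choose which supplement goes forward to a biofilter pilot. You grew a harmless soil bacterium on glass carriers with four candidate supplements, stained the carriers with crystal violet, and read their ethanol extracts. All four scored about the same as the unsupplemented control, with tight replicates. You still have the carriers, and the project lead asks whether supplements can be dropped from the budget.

Action: Hold the decision until you have measured the dye left on the carriers. A supplement that changes a film's density or composition can also reduce the share of stain that ethanol releases. Your best candidate could then tie with the control in every replicate.

Drain all carriers, including controls and pale ones. Cover them with 10% (v/v) acetic acid, matching the ethanol volume, for one hour. Read at 570 nm against that acid. If any stay purple, repeat for the whole set until readings approach background.

Make standards in both solvents, and run sterile carriers with and without each supplement as blanks. For each extract, multiply blank-corrected absorbance by dilution factor and volume, then divide by its solvent's calibration slope. Report both fractions and rank candidates by summed mass.

Decision: Dismiss a supplement only if the confidence interval for its gain in total dye excludes a worthwhile benefit. The tie may hold, since retention cannot be predicted for untested supplements. Confirm any winner by an independent cell measurement, because matrix also stains.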